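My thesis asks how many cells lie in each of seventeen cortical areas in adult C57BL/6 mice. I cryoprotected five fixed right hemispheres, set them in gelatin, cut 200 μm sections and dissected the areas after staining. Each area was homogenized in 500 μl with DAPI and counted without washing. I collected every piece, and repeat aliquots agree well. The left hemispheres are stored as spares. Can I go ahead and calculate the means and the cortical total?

The natural first move is to average each area and add the means, but that total could be about 25-30% below an intact count. Small, invisible losses probably build up as fragments are cut, trimmed and moved. Skipping washes does not prevent this, and repeat aliquots cannot detect it.

Use your spares as controls. Dissect each left cortex in one piece, reproducing the right side's perimeter and handling of white matter, then homogenize and count it. Work out F = left total / sum of seventeen right areas for each mouse. Multiply its areas by F, and take means afterwards.

Show the raw counts and all five factors, which should be similar. Compare the left totals with independent counts of equivalently defined cortex, since your corrected sums will match them automatically. You are assuming symmetric hemispheres and proportionally uniform loss.

Should the spares be unusable, multiply by about 1.4 and declare the factor borrowed. It rests on sparse data, so allow at least 1.25-1.6 until you can test a few pairs yourself.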